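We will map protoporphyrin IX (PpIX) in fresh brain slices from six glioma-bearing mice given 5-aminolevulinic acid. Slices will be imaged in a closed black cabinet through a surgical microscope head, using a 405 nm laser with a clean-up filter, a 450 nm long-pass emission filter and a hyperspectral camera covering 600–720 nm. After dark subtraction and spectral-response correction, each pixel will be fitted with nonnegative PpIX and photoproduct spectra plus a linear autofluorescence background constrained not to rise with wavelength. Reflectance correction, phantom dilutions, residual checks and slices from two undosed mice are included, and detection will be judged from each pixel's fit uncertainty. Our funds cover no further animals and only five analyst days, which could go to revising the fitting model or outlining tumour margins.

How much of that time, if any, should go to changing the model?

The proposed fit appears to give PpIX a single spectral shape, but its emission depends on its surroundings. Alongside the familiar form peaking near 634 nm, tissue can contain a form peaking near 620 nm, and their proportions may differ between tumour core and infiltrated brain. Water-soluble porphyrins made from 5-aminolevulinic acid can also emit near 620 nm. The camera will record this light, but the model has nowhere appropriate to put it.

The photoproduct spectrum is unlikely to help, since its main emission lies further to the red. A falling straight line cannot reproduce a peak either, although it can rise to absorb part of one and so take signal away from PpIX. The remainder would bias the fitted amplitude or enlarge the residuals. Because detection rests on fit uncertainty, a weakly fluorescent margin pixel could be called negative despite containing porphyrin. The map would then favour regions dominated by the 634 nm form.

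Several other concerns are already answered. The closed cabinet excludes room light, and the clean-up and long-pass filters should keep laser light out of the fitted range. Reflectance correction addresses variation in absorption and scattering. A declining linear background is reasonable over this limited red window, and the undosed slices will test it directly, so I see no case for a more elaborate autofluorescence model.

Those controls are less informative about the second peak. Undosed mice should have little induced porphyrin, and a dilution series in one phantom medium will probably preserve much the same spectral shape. Would a second peak go unnoticed, though? That would be a real danger if only the fitted amplitudes were examined, but residual checks are already part of the plan. Emission near 620 nm strong enough to matter should leave a recognisable shoulder in dosed tissue, and the stored spectra could then be refitted without more animals. Nothing so far indicates such a shoulder, and an extra overlapping component could widen the uncertainty in the faint pixels at the margin.

The constraint on the background gives no reason for revision either. It would be unsafe with a filtered white lamp, whose leaked red light can reflect off tissue and make the baseline rise. Here the source is a cleaned-up 405 nm laser in a closed black cabinet, so the background should be the falling tail of tissue autofluorescence.

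I recommend spending none of the five days on changing the model. Run the residual and undosed-slice checks as planned, and give the time to outlining tumour margins.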